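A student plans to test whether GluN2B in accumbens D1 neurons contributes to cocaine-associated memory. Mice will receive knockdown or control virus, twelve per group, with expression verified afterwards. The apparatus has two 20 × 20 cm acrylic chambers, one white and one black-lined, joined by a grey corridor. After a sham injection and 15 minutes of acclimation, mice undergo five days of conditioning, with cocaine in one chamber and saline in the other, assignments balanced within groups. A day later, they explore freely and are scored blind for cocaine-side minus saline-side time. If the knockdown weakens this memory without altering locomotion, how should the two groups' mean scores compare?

Conditioned place preference works because a mouse associates the drug's effects with the chamber in which it experienced them. When later allowed to explore without the drug, it spends more time in that chamber. Cocaine-side minus saline-side time therefore reflects the learned association, together with any liking the mouse already had for either chamber.

That second part deserves a thought, because mice often prefer dark surroundings to white ones. For it to create a false preference or a false group difference, cocaine would have to be paired more often with one colour, or the pairings would have to differ between groups. Here the assignments are balanced within each group. Suppose, purely for illustration, that mice favour black by 100 seconds and conditioning adds 200 seconds to the cocaine-side score. The six mice given cocaine in black would score about 300 seconds and the six given it in white about 100 seconds, so the mean would still be 200 seconds. The colour preference widens the spread of scores but cancels from the mean, even if its size differs between groups. It would have to be extreme, keeping mice almost entirely in one chamber, to hide the learning, and ordinary dark preference leaves room for cocaine conditioning to show.

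**The knockdown group should therefore have a lower mean score than the control group.** Controls should show a clearly positive score. Knockdown mice should show a smaller positive score if the memory is partly weakened, or a score near zero if it is abolished. A negative mean is not expected, since a weaker memory does not imply aversion. Because locomotion is unchanged, the difference would not be explained by how much the mice move. The student should compare the two groups' scores directly, and a reliable reduction would support a contribution of GluN2B in accumbens D1 neurons to cocaine-associated memory.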